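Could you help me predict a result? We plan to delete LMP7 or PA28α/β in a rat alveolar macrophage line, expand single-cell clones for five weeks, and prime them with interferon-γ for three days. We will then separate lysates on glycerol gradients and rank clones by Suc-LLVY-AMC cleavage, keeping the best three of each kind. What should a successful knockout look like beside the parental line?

Your ranking assumes that removing a protein subtracts its contribution and leaves an obvious hole. In a living cell, assemblies can be rebuilt around an absence, and other versions may already provide most of the measured activity. The difference you see may then say little about what you removed.

Your clones will have weeks to make cores with standard β5 in place of LMP7, and they will keep their 19S activators. In mouse macrophages, losing PA28α/β can leave gradient cleavage close to normal, with those activators a plausible but unproven reason. Without LMP7, cleavage is described as lower in some preparations and similar or much higher in others, and the cause of the conflict is unknown. I can only suspect the same of your rat line, but you could throw away true knockouts and keep clones that merely have fewer proteasomes.

So expect a missing band, and don't count on a smaller peak. Blot every primed clone for both LMP7 and PA28 before discarding any, including PA28α as well as PA28β, since you are targeting both. Published findings are inconsistent, so establish the activity pattern yourself, using the parental line and independently verified knockouts of each kind. Load equal protein, run replicate gradients, and divide each summed peak by the parental value. This should tell you whether either loss shifts cleavage beyond ordinary scatter in your preparation, and which way.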